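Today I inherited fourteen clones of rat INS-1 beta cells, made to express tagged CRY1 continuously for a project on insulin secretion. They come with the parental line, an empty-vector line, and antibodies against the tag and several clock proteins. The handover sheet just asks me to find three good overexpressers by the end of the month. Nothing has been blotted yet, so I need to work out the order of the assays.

My instinct is to keep the darkest CRY1 lanes, but this protein controls its own supply. It inhibits CLOCK-BMAL1, so endogenous CRY1 should drop, along with the PER proteins that protect it. A good clone might have tenfold more message and still less protein than the parent. I therefore cannot use total CRY1 even to shorten the list. Beta cells have this loop, whether or not our cultures show rhythms.

First, I'll blot for the tag. Any full-length band earns a place in the next round, even a faint one.

Second, I'll load equal protein and probe for CRY1, running the gel far enough to separate the slower tagged form. Exposures must suit signals at or below parental. I'll record both bands and their sum, treating a weaker native band as a promising sign.

Third comes the deciding measurement, Dbp mRNA in every tag-positive clone and both control lines. ΔCt is Dbp Ct minus reference Ct, ΔΔCt is clone ΔCt minus control ΔCt, and relative expression is 2^(−ΔΔCt). CRY can repress glycolysis, so Gapdh is out. I'll check that Tbp is steady and use that. Everything will grow as monolayers, since suspension alone can lower CRY1.

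Fourth, I'll see whether PER1 and PER2 go down and BMAL1 goes up, the latter presumably through loss of NR1D repression.

Fifth, I'll rank on repeatable Dbp repression and fit to that pattern, taking cutoffs from the spread of control replicates. Clones without tagged protein or a target response go. Insulin secretion stays out of the ranking because it is what we want to test.

Where total protein is low, I'll measure total Cry1 mRNA for silencing and check whether the tag could mask the epitope. The evidence for a decrease is thin and could reflect clonal variation, so I'll allow it without demanding it and see whether independent clones agree. My final three will be labeled as having increased CRY1 activity.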